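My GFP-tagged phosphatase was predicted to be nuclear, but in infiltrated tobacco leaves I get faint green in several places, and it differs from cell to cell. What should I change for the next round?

First raise expression and add controls, because faint, variable green is most likely autofluorescence showing through at high gain. Infiltrate your construct, a known nuclear GFP and a p19-only control into separate patches of one leaf, then image them at identical settings.

- If the p19 patch looks the same, you are seeing background. Collect at 500 to 530 nm and avoid the syringe mark. Use four to five week old N. benthamiana and fresh Agrobacterium at OD600 0.3 to 0.5, with p19 at 0.1 to 0.2. Rest the cells for two hours in 10 mM MES (pH 5.6), 10 mM magnesium chloride and 150 µM acetosyringone, and image on days two and three.
- If the nuclear control also fails, fix the plants, infiltration or microscope settings before recloning.
- If only your fusion is weak, sequence the junctions and run an anti-GFP blot. A dominant band near 27 kDa suggests free GFP, which fills both nucleus and cytoplasm. Try tagging the other end.
- If expressing cells look sick, image at 24 to 36 hours, or try an inducible promoter or catalytically dead version.

Include a red nuclear marker to identify transformed cells, and score about 30 across three plants. If the fusion is intact and clearly above background, the mixed distribution may be real, since many phosphatases shuttle and predictions are often wrong.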